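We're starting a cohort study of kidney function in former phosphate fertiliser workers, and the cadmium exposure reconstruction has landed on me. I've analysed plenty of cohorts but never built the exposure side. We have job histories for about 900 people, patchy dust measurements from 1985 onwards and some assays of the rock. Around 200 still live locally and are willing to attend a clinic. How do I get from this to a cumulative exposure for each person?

Build a job-exposure matrix by job and period. Model log dust concentrations on job and year, convert to arithmetic means, and multiply by the rock's cadmium content, using purchasing records because sources differ greatly. Sum concentration times years across each person's jobs. Check which sampling heads were used, since some undercollect coarse dust and a switch can mimic a change in exposure.

Before 1985, extrapolate using process changes and veterans' recollections, with a hygienist blind to outcomes, and test high and low scenarios. Where data are too thin, use ranked categories.

Check the matrix against urinary cadmium in the 200, since it reflects decades of accumulation. Use trace-metal containers and record creatinine, age and smoking. Kidney damage alters cadmium excretion, so keep the matrix as your main measure. Ask the laboratory to correct for molybdenum oxide interference, and use the visits to fill gaps in job histories.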